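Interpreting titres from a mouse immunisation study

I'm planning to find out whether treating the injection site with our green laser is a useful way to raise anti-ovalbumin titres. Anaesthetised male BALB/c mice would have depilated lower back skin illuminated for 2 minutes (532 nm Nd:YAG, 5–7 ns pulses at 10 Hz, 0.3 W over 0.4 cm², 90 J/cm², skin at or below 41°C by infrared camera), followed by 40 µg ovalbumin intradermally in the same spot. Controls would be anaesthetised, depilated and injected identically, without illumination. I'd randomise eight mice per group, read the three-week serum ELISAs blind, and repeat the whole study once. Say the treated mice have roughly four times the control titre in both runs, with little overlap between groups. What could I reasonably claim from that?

The comparison uses a standard immunisation readout, which assumes that both groups receive the same intact antigen and differ only in the treatment. Those conditions hold here. Ovalbumin is injected after illumination, so the beam cannot alter it, and anaesthesia, depilation and injection are matched. The dose is also consistent, since 0.3 W for 120 seconds over 0.4 cm² gives 90 J/cm².

Warming might produce the boost by changing blood flow, lymphatic drainage or dendritic cell behaviour. Two minutes at no more than 41°C is a small thermal dose to account for a fourfold effect, although a slow surface camera cannot see brief heating of absorbers during nanosecond pulses. More importantly, any such heating is caused by the laser treatment. Even if it explained the whole effect, the treatment would still have raised titres. A temperature-matched control would be needed only to claim a mechanism beyond bulk warming, or an advantage over a simple heater.

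The material matters when considering how far the result extends. Gentle exposure at 532 nm relies on skin that absorbs modestly. BALB/c mice are albino, so they have that property, with haemoglobin as the main absorber. Each pulse delivers about 75 mJ/cm², and melanin in pigmented skin would absorb much more of it near the surface, potentially changing both the response and the risk of injury. This limits extrapolation but does not weaken the comparison in these mice.

A roughly fourfold difference with little overlap, reproduced in a second randomised, blinded study, would therefore support the claim that this laser pretreatment raises three-week anti-ovalbumin titres about fourfold after intradermal immunisation of male BALB/c mice, relative to sham treatment. It would be a useful way to raise titres in that model. The result would not establish a nonthermal mechanism, absence of tissue damage, durability, protection, or efficacy with other antigens or skin types.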